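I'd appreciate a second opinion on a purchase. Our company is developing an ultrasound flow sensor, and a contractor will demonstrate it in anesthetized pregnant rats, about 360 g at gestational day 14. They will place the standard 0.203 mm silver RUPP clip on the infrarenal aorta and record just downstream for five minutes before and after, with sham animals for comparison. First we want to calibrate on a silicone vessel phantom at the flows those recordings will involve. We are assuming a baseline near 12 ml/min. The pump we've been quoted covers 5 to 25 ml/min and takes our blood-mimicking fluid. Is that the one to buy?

The pump covers your assumed baseline and the shams comfortably, so the purchase turns on flow just after clipping. RUPP is usually described as a reduction of roughly 40%, which would take 12 ml/min to about 7 and keep you in range. But that figure describes uterine perfusion pressure in the established model. It need not describe flow through the aorta in the first five minutes.

The geometry suggests something much more severe. The aorta in a rat this size is well over a millimeter across, and the clip flattens it into a 0.203 mm gap that must also hold two thicknesses of wall. Those walls could take up most of the space, leaving a slit some tens of microns high. Flow through a slit scales with the cube of its height, so I would expect a large drop, with considerable variation between animals.

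Could compensation rescue it? Dilation downstream helps little once the clip is the dominant resistance. Collateral vessels can keep the hindquarters and uterus supplied, but they take time to enlarge, and much of that blood would rejoin beyond a sensor placed just below the clip. Anesthesia is unlikely to help, since it tends to lower the driving pressure. Even if your baseline is right, a fall of only 60% already puts you below the pump's minimum.

I can't give a precise value, but I think flow under 5 ml/min is likely, and 1 to 2 ml/min or less is plausible. You would then be uncalibrated for the very measurement the demonstration is meant to show.

I wouldn't buy this one. Get a pump that delivers your fluid steadily from about 0.1 to 25 ml/min, and include a stopped-flow zero in the calibration.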